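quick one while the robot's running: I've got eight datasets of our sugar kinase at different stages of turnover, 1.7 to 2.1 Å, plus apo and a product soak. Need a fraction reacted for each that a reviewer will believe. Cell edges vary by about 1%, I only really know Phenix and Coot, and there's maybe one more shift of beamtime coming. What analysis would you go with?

I'd refine two-state grouped occupancies in phenix.refine, with one protocol for all eight, and cross-check against omit density. Start from one reference model with shared free-R flags. Put substrates in altloc A and products in altloc B, with one occupancy per state, constrained to sum to one. Restrain product to the soak coordinates and substrate to your earliest dataset, and hold ligand B factors near those of surrounding atoms. Soaked product may sit differently from product formed in place, so check that pose against an omit map of your most reacted dataset. If the site isn't full, fix the total at the occupancy of the shared atoms.

For uncertainties, restart from 20, 50 and 80% product, vary the ligand B factors by about 20%, and repeat with everything cut to 2.1 Å. Report the spread, and expect roughly 10 to 15 percentage points.

For the cross-check, omit the transferring phosphate and compare density at its two positions, using apo and product as controls. A 1% cell change can degrade Fo-Fo maps, so keep phenix.fobs_minus_fobs_map for the best-matched pairs. Xtrapol8 is worth learning only if those maps are clean, and ten datasets are too few for a standard PanDDA analysis.

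Spend the shift on an unreacted reference and replicate crystals at two or three stages. Save sister crystals for HPLC of the ATP to ADP ratio, since an independent measurement will persuade a reviewer most.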